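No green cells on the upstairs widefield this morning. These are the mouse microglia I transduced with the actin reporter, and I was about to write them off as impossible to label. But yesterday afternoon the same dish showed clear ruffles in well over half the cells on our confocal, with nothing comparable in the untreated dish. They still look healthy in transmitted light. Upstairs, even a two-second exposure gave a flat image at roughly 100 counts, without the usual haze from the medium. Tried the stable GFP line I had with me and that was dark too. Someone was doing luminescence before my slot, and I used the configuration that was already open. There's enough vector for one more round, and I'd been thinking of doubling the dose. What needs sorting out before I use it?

Sort out the widefield's light path, and don't double the dose. Yesterday's confocal images show that the transduction worked, and your dark GFP control points to the microscope. A flat 100 counts without medium haze is probably just the camera offset.

Most likely, the luminescence configuration leaves the excitation off. Load a standard GFP configuration, put on the stable line, and check for blue light at the sample using a piece of paper. If there is none, check the source, intensity, shutter and GFP cube, since luminescence often uses an empty turret position.

If there is blue light, look through the eyepieces with the GFP cube in place. Green cells there point to the camera port selector, emission wheel or wrong camera selected in software. A transmitted light image on the camera quickly confirms that the port is open. If it stays dark, ask the previous user or facility manager what changed, and use the confocal today.

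Once the GFP line shows up, return to the microglia at around 100 to 200 ms with low illumination, and save your own preset. Keep the remaining vector for a repeat at the same dose. Over half the cells labeled is a good result, and more risks activating them or disturbing actin.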